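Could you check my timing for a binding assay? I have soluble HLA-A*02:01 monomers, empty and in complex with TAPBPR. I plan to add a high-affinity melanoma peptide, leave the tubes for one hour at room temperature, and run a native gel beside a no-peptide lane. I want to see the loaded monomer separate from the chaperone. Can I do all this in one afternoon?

Yes. An hour falls short when you load tetramers of mouse H-2Dd held by TAPBPR. There, as far as is known from a single high-affinity peptide, the chaperone stays through exhaustive washing and staining is weaker, so those tetramers need overnight loading.

You have HLA-A*02:01 monomers, which release TAPBPR within an hour at room temperature when given a high-affinity peptide. Your plan matches those conditions. Add the peptide, wait the hour, and run the native gel beside your no-peptide lane this afternoon.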